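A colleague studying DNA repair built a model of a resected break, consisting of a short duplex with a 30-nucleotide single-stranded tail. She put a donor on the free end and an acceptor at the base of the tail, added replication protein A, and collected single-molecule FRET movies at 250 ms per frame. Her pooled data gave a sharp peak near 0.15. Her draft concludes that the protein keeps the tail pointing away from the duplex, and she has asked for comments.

A peak like this arises whenever two dyes spend most of their time well apart. Efficiency is E = 1/[1 + (r/R0)^6], where r is their separation and R0 is the Förster radius. An extended tail reads low, but so can a looped tail whose end arrives somewhere away from the acceptor. With R0 near 5.4 nm, a gap of 5.8 nm gives about 0.4, while 3.7 nm gives about 0.9. Shifting a label four or five base pairs moves it around 1.5 nm lengthwise and nearly across the helix, so placement can decide whether a loop is noticed. I recommend the following.

1. Most importantly, retain the donor and compare the existing acceptor with new ones about four and eight base pairs into the duplex, keeping everything else the same. The innermost will not necessarily work best.

2. Record each construct both naked and protein-bound, so that a shifted baseline is not mistaken for motion.

3. Shorten frames to 100 ms or less and go through hundreds of molecules individually. Subsecond events hardly affect a pooled peak.

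4. State what fraction of traces is dynamic at each position, and compare the distributions from those traces. Take kinetics from the widest reproducible range. The highest FRET indicates roughly where the end comes nearest, though dye orientation and environment make distances approximate.

5. Establish that any events belong to the bound complex. They should continue after free protein is removed and be unaffected by its concentration, and binding should resist competitor DNA. This protein can exchange with free copies, so these controls matter. Values above anything the folded bare DNA reaches argue against refolding, and labeled protein offers another check.

The supporting evidence comes from one telomeric system in vitro, and her quiet traces do not prove a hidden loop. Without new constructs, she should say that she detected no close approach between the labeled sites at 250 ms resolution and that looping elsewhere remains possible. If that one distance is all she wants to claim, no further positions are needed.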